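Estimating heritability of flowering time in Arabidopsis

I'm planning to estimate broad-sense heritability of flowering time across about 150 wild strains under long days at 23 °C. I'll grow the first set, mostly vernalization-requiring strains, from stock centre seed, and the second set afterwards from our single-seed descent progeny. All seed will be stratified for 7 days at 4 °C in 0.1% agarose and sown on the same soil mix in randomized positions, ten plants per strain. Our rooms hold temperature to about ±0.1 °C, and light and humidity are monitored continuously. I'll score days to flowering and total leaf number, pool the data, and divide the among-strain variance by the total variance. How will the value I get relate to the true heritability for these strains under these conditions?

Because these strains are inbred, among-strain variance estimates total genetic variance, while variation among replicate plants estimates the environmental part. Each strain appears in only one run, so any effect of run or seed source will be counted as genetic. What matters is its size.

With matched soil, stratification and tightly controlled rooms, such shifts should be a few days at most. Unvernalized wild strains at 23 °C range from about three weeks to several months. As a rough illustration, standard deviations of 25 days among strains and 5 days within them give a heritability of 625/650, or 0.96. Even if the sets differ genetically by 40 days and a batch effect adds three more, the among-strain variance rises only to about 690, and the ratio moves by less than 0.01. The same logic applies to leaf number.

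Your value should therefore be close to the true broad-sense heritability for these strains under these conditions, and it will probably be high, around 0.9 or above.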